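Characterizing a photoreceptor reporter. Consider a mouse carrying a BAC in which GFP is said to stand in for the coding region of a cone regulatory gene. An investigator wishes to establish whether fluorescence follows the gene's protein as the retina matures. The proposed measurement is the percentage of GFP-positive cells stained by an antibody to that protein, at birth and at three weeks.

This percentage is informative only if the antibody ignores the transgene product. A nominal replacement can leave some two dozen native amino acids joined to GFP. An antibody that detects this fusion gives overlap however misplaced its expression may be. The Lhx4::EGFP line behaves this way with a polyclonal against LHX4, and other lines should be checked.

Begin by sequencing a PCR product running from the 5′ untranslated region into GFP, and compare any native residues with the immunogen. Then process transgenic and nontransgenic sections together, omitting anti-GFP, to see whether the transgene alters the staining pattern.

While the matter is open, an independent cone marker, M, provides a workable test, once any other cells it labels are accounted for. Let X be the native protein in nontransgenics or GFP in age-matched transgenics, and calculate at both ages:

Composition = N(X+ and M+)/N(X+)

Coverage = N(X+ and M+)/N(M+)

Even a fusion reporter can match within about five percentage points. Because different animals supply the counts, report a match as agreement between populations only.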